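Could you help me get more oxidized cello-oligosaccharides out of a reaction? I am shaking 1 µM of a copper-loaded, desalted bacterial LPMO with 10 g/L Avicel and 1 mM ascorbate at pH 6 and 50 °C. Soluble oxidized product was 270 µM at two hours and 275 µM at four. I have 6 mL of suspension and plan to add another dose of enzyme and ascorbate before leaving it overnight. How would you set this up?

Try fresh enzyme by itself before adding more ascorbate. Each cleavage uses about one ascorbate, so your soluble product accounts for only about 28% of the supply. Side reactions and oxidized sites on the solid account for more, but usable reductant can survive four warm, aerated hours. The enzyme can fail first. Extra ascorbate may then lower your yield, probably by generating peroxide that damages the replacement enzyme.

The evidence covers few enzymes, so check yours with five 1 mL portions. Leave one untouched, and give the others enzyme, ascorbate, enzyme plus ascorbate, or Avicel plus ascorbate, all at the starting doses. Shake them at 50 °C for about 20 hours. Filter, digest the filtrates with an endoglucanase, and quantify oxidized dimers and trimers by chromatography. Correct for dilution and subtract the untouched control.

If enzyme alone restarts production while the additions without enzyme do nothing, inactivation caused the plateau. In that case, top up with 1 µM enzyme, and include ascorbate only if the combination gave more product.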